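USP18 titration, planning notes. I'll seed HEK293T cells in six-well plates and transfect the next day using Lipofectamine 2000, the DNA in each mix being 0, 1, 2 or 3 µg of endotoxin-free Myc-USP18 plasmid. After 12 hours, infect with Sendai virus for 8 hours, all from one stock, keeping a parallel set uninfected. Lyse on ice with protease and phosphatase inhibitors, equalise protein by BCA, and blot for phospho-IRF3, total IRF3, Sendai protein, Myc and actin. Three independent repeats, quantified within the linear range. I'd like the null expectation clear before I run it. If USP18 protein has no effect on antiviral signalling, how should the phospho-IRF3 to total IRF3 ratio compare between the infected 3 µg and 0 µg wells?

Sendai virus activates IRF3 through RIG-I, MAVS and TBK1, so eight hours of infection should give clear phosphorylation in both wells. Apart from USP18, the difference is that one receives 3 µg of plasmid and the other none. Could the DNA itself shift the ratio?

It would need to activate or prime the pathway, or stress the cells enough to alter infection. In cells with intact DNA sensing, that would be a serious concern. HEK293T cells, however, have essentially no functional cGAS–STING pathway, and ordinary plasmids provoke little IRF3 phosphorylation in them. The alternative route through RNA polymerase III favours very AT-rich DNA and should contribute little beside Sendai. The preparation is endotoxin-free, and 3 µg is within the usual range for a six-well transfection. Modest cell loss is handled by equalising protein and dividing by total IRF3.

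The planned blots also cover these points, since the uninfected 3 µg well would reveal activation by plasmid, and Sendai protein would reveal unequal infection. Topping up to 3 µg with empty vector is still tidy practice, but I would not expect it to change the prediction much.

Under the null, the infected 3 µg and 0 µg wells should have about the same phospho-IRF3 to total IRF3 ratio, giving a fold change near 1 within the scatter of the repeats. Both should sit well above the uninfected wells, with no consistent trend as Myc-USP18 rises.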